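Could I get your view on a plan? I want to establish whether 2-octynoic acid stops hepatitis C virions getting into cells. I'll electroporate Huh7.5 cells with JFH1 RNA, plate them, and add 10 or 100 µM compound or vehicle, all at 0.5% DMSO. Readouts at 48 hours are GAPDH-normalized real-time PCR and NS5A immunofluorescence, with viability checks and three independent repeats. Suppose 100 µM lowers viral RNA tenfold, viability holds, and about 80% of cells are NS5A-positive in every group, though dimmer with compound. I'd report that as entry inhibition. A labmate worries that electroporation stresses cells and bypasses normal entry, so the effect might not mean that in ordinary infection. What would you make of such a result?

Let's trace how the genome reaches the cytoplasm. A virion has to attach, engage receptors, be taken up and fuse with the endosome. Electroporation skips all of that, and we add the compound only once the RNA is inside. The initial delivery therefore gives an entry inhibitor nothing to block.

Could we still be seeing an effect on later spread? JFH1 does produce infectious particles, so some secondary entry is possible by 48 hours. But for that to explain a tenfold fall, roughly 90% of the control RNA would have to depend on secondary infection, and blocking it should leave far fewer positive cells. Instead we have 80% positive in every group, with less NS5A in each. That pattern points to an effect inside cells that already carry the genome.

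What about electroporation stress? Vehicle cells received the same pulse, viability holds, and we measure two days later. Stress might shift the potency somewhat, but it would have to create a strong drug sensitivity to produce the whole effect, and nothing here suggests that. The antiviral activity will probably carry over to ordinary infection. The part of your labmate's objection that matters is the bypass.

So we should not report entry inhibition. We would report that 100 µM compound lowers viral RNA tenfold at a post-entry step, most likely RNA replication, although translation or RNA stability could also be involved. An additional effect on entry remains untested. To test it, we would infect naive Huh7.5 cells with cell-culture virus, comparing compound present only during a short inoculation and then washed out with compound added only afterwards, and count infected foci. Because an intracellular effect could outlast the wash, we would also use HCV pseudoparticles, with VSV-G particles as the specificity control and anti-CD81 as a known entry blocker.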